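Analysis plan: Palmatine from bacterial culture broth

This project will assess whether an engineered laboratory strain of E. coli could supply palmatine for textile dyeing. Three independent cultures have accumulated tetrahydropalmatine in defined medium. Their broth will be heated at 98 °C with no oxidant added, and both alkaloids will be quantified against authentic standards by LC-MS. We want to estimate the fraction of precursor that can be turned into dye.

The primary outcome will be net molar yield at the palmatine plateau, (P − P0)/S0. Here P is plateau palmatine, while P0 and S0 are palmatine and precursor before heating. The subtraction excludes dye that formed during cultivation.

Each culture will supply triplicate capped vials, filled identically, for 0, 4, 12, 24, 36 and 48 hours. We will declare a plateau when palmatine shows no increase beyond replicate error over at least twelve hours, adding later samples if necessary.

Precursor depletion will not end the incubation. It marks only the first oxidation step, and the remaining chemistry can be slow enough that a four-hour reading understates attainable product severalfold. Material missing from both peaks will be classified as unresolved until palmatine stops rising.

Expectations from yeast broth are about a fourfold gain between 4 and 36 hours and net yields from a third to four-fifths. Those rest on limited evidence and may not hold in bacterial medium, so our own curves will determine both the duration and the reported yield.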